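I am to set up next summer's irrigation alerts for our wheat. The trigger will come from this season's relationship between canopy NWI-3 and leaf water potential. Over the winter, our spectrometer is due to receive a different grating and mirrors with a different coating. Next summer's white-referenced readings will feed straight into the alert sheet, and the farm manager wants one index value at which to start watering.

My trigger will be on the old configuration's scale, while the readings will be on the new one. Configurations differing in mirrors and grating give offset wheat NWI-3. That is reported only in passing, for one model, so I can't predict whether our alerts would come early, late or on time. The white panel is no guarantee.

I need simultaneous readings while the old optics exist. I'll ask for the new configuration as a second unit, the one we will actually use next summer. Both will read the same wet and dry plots, each with its working panel, height, field of view and processing.

Then I'll calculate new minus old and ask whether the differences could alter a watering decision. If they are negligible, the trigger stands. If they are systematic, I'll try subtracting their mean from new readings, or fitting a line if they vary with NWI-3. I'll verify on other plots, preferably another day, and include the leftover error in the trigger's uncertainty. Since the correction may not hold across seasons, I'll keep the old unit and recheck before issuing alerts.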